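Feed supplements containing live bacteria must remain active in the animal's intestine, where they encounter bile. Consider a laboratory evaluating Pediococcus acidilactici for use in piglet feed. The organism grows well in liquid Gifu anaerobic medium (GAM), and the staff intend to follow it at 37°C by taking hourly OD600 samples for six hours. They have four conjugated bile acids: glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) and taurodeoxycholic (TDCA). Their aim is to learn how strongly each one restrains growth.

An additive can change the medium as well as the organism. A uniform dose of 0.1% seems a tidy design, but GAM cultures containing that much GDCA can pass gradually from liquid to solid. Nothing need look wrong at the outset. As the culture stiffens, however, samples cease to represent it, and eventually they cannot be drawn. Such measurements must be rejected, since neither a blank nor a switch to plate counts restores a representative sample.

The practical solution is to supply GDCA at 0.05%, which permits six hours of sampling, and the other three at 0.1%. Chemical resemblance is a poor guide here. TDCA is built on the same deoxycholate core as GDCA, yet it remains serviceable at the higher dose. Nor does bile salt hydrolase activity alone justify excluding it.

These limits have only slight evidence behind them and may vary with the organism or broth. Begin, therefore, by incubating every mixture for the whole assay period, with and without cells, and tilt and pipette each one hourly. Setting without cells implicates the medium, whereas setting only in their presence suggests acidification or hydrolysis of the bile salt. Any mixture that thickens is tested again at a lower concentration.

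Next, grow the treated cultures alongside a control lacking bile. Subtract the appropriate sterile blank from each reading and calculate the following at every time point:

Relative turbidity (%) = 100 × treated OD600 / control OD600.

Although often labeled survival, this quantity cannot distinguish slow growth from death. That distinction requires colony counts from fluid cultures.

Two questions call for additional work. Direct comparison of toxicity requires equal molar doses, so all four compounds should also be tested near 1 mM, approximately the level of 0.05% GDCA. Tolerance of 0.1% GDCA or more is assessed on MRS agar containing about 0.1–0.75%. After five days of anaerobic incubation, the lowest concentration preventing visible growth is the minimum inhibitory concentration.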